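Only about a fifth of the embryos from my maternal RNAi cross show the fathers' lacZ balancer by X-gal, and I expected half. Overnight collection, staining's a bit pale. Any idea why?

My best bet is that half do carry the balancer, but many are too young or too weakly stained to show it. These are the causes I'd consider, in order:

1. Some embryos haven't expressed lacZ yet. A paternal reporter needs zygotic transcription, and the common ones only become easy to score around gastrulation or germ band extension. Overnight plates can be rich in young eggs from morning laying. Collect for two hours and age for four more at 25°C, or longer if your marker comes on late.

2. The staining is missing weaker positives, as the pale color suggests. Overfixation and methanol both kill the enzyme, so fix for only 10 to 15 minutes and avoid methanol. Use fresh staining solution with 1 to 2 mg/ml X-gal at 37°C, for several hours to overnight.

3. Many eggs are unfertilized or arrest early. Maternal RNAi can cause either, regardless of which paternal chromosome is involved. Check a sample with DAPI, and count only embryos that have reached the expressing stage.

4. The knockdown reduces expression of the reporter. Balancer markers driven by ftz, hb or wg depend on normal patterning, so this becomes the top suspect if your gene affects patterning or zygotic genome activation. You would then need a marker independent of that pathway.

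The quickest test is to cross the same fathers to control RNAi mothers and stain timed collections from both crosses side by side. If both give half, the problem was age or staining. If both stay low, check the reagents on the balancer stock itself and confirm that every father carries the marked balancer. If only the knockdown is low, DAPI will distinguish arrested eggs from developed embryos with a silent reporter.

If X-gal stays marginal, switch to anti-beta-galactosidase or a lacZ in situ, or use single-embryo PCR if the reporter is silenced. Until you get close to half, don't treat unstained embryos as lacking the balancer.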